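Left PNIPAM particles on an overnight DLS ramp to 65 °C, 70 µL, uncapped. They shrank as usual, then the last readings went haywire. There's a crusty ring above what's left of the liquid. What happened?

Your sample evaporated. An uncapped 70 µL loses much of its volume over hours of heating, and the crusty ring is dried particles, plus any salts, left as the level fell. Once the meniscus approached the laser beam, stray reflections would have wrecked the readings. The rising concentration may also have caused aggregation.

The early part of the run is probably usable. Plot the correlation intercept and attenuation-corrected count rate against temperature, and discard everything from where they turn erratic, allowing for the normal rise in scattering at collapse. Concentration was drifting before that, so confirm the transition and collapsed size on a fresh aliquot.

For the repeat, use a tight cap or stopper and more liquid, staying within the instrument's recommended fill height. That is usually about 1 mL in a standard cuvette. Shorten the run too, since 45 to 50 °C is normally enough for PNIPAM. If you need 65 °C, use 1 °C steps through the transition and 5 °C steps above it. Finish with a reading at 25 °C to check recovery, and weigh the cuvette before and after, as each milligram lost is a microlitre of water.

If the cuvette is quartz, soak the ring off in cold water, because hot water keeps PNIPAM collapsed and stuck on.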